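Dear student,

Whenever we take cells apart, the weakest associations tend to go first, and we risk reporting our own handiwork as their natural state.

Consider yeast granules collected by centrifugation. A protein can pellet after severe heat but not after mild heat, although it forms foci under both. Its recruitment looks specific to severe stress, when probably the milder association simply fails to survive lysis.

Or consider cysts of the parasite Toxoplasma. Continuous detergent during staining removes a protein from the border of old cysts much more readily than from young ones, for reasons still unproven. Identical handling thus creates an apparent migration. Now to your plan.

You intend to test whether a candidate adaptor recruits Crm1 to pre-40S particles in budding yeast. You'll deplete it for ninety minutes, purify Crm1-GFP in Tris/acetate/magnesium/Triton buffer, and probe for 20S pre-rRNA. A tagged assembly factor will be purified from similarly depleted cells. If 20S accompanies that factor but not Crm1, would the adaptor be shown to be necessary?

Crm1 stands where the granule and cyst proteins stood, and your purification is the handling it must endure. If it falls off, you will credit the depletion with the buffer's work.

That buffer can separate Crm1 from every pre-ribosome, nucleolar ones included, even in undepleted cells, while assembly factors hold on. We don't know the mechanism, so take over the successful formulation whole. Use 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40 Alternative, with protease and RNase inhibitors and no added Ran. First confirm that Crm1 from undepleted cells enriches 35S, 27S and 20S over an untagged control. Then ask whether depletion removes 20S while 27S remains.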